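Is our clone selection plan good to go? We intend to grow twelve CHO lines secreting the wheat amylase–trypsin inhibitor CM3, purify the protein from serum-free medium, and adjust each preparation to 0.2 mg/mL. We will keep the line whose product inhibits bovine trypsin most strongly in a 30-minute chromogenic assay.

**Accepted answer:** Serum antiproteases would be most people's first objection, but your medium has no serum. What I question is ranking a singly expressed subunit by an activity known from extracts of the original organism. Away from its partners, and with a new host's processing, such a protein may never show that activity.

If your CM3 is like this, all twelve products will score near zero, and you will pick a winner from pipetting error or discard good lines.

For CHO cells that is a suspicion. However, CM3 from human 293T cells inhibits neither trypsin nor α-amylase, and Pichia-made 0.19, CM1 and CM3 fail likewise, with no cause established. The 293T protein does inhibit α-glucosidase, a lone finding that makes it your best first candidate. Before growing all twelve, titrate one fresh preparation against both trypsin and yeast α-glucosidase, the latter at about 0.1 U/mL and pH 6.8. Include known inhibitors and a mock purification from parental cells. Rank the clones by IC50 only on an enzyme that CM3 inhibits dose-dependently and the mock leaves alone.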